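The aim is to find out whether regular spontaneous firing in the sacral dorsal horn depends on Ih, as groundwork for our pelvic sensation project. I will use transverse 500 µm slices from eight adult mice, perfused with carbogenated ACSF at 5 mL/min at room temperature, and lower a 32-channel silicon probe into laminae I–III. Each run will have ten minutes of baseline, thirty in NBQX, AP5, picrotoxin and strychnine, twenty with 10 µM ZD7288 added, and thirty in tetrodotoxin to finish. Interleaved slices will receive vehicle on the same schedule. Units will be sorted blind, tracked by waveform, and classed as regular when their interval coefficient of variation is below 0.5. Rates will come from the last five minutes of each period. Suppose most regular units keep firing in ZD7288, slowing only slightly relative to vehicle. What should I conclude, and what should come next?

Continued firing would tempt me to say that Ih is dispensable, but that assumes it was blocked in the cells I recorded. Interleaved vehicle slices account for rundown, the antagonists make fast synaptic drive an unlikely explanation, and blind sorting with waveform tracking limits the risk of swapping units. None of these shows that ZD7288 worked.

My expectation that 10 µM is enough really applies to well-exposed cells, such as those patched near a slice surface. My units may lie 200 µm or more into a 500 µm slice at room temperature. ZD7288 must diffuse there, enter the cell and reach the inner side of the channel, and block develops slowly even with good access. My measurement starts only fifteen minutes after the switch. Fast perfusion exchanges the bath quickly but does little for diffusion within tissue. Silencing by tetrodotoxin would not reassure me either, since it acts extracellularly, is far more potent and gets longer to work.

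A slight slowing could therefore be either the whole of a small effect or the start of a large one. I can't tell which, but incomplete block seems a substantial risk. Raising the concentration would invite effects on sodium and calcium channels, making any extra slowing ambiguous, so more time is the better test.

I would conclude only that regular firing persists through twenty minutes of bath ZD7288, leaving its dependence on Ih unresolved. Next I will extend the same concentration to sixty minutes, with matched vehicle, following rates throughout. In a few equally thick slices, I will also make blind whole-cell recordings at the depth of my units to see when sag and Ih disappear. If the current is gone while regular firing holds at a plateau, I can say that these units do not require Ih under my conditions.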